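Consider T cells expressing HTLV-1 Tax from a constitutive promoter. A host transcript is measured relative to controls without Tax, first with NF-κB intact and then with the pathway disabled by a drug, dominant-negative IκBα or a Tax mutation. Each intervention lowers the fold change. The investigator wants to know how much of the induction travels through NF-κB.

Write the uninhibited fold change as F = 1 + g(T), where T is Tax protein and g is an unknown, possibly nonlinear response.

Blocking NF-κB leaves a fraction r of that response. Because NF-κB also stabilizes Tax in T cells, T can drop to T′ with no change in promoter activity or mRNA. Thus F′ = 1 + r × g(T′).

The obvious comparison gives (F′ − 1) / (F − 1) = r × g(T′) / g(T). All three interventions can shrink the second factor, so they can agree even when r equals one.

Isolating r requires g(T′). Titrate wild-type plasmid downward in uninhibited cells at constant total DNA, measuring target RNA and Tax protein from the same harvests with an unsaturated, linear blot. Interpolate the expected fold change E at T′. Then r = (F′ − 1) / (E − 1).

An r near one allows Tax loss as the explanation, and a much lower r supports a further NF-κB role. The estimate fails as E approaches one. Findings on Tax depletion vary among laboratories, so measure whether T′ actually differs from T.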